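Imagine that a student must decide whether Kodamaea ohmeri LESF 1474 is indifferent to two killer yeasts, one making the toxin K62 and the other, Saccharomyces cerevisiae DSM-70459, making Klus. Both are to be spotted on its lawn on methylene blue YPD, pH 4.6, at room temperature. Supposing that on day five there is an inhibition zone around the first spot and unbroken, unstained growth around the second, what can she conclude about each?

Start from what produces each signal. Clearing requires less growth, and blue staining marks dead cells. K62 inhibits K. ohmeri, so it registers. Living cells that change shape need produce neither signal. It follows that a blank reading excludes only detectable inhibition or death at that time.

The second pair falls into this gap. It produces a late white halo enriched in elongated cells, with no detectable loss of viability. She must therefore incubate longer and score rings separately. With no fixed waiting time established, she can begin with checks every two days for two weeks.

A ring then leaves three things to resolve:

1. Heavy growth could also look white, so compare elongated/(elongated + normal) counts between ring and distant lawn on replicate plates.
2. Halos can accompany killing, so adjust both samples to 1,000 cells/mL, plate 100 µL on YPD, and compare colonies after three days.
3. Attribution needs a control, so spot a producer cured of the Klus-encoding satellite RNA alongside. Curing abolishes this halo.

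She should record inhibition for K62 and hold the Klus verdict until these readings are in.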